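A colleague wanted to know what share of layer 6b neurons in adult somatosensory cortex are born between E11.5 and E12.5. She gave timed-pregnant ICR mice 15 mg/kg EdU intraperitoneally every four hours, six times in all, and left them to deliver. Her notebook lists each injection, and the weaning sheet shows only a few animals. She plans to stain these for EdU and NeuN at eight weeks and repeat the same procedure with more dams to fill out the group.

Short weaning sheets like this arise when injections are timed only to catch every S phase. At E11.5–E12.5, her regimen can cost nearly every pup through stillbirth or abandonment, so more dams would probably repeat the loss. The same regimen a day earlier lets roughly 60% reach adulthood, which suggests that tolerance depends on stage.

She should switch to four injections of 15 mg/kg, six hours apart: noon at E11.5, 18:00, midnight, and 06:00, counting plug-day noon as E0.5. This yields viable pups, although the survival rate is not established, so she should follow pilot litters through nursing. Lowering each dose while keeping the old frequency is untested, since handling may contribute alongside toxicity.

Coverage comes next. At birth, she can expect about five times the density of labeled subplate neurons that a single injection gives. At eight weeks, she should divide EdU/NeuN double-positive cells by all NeuN-positive cells in the 50 µm band above the white matter, sampling several rostrocaudal levels.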